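Can a pathway look more active while achieving less? Worms lacking the gene rskn-1 show extra activated kinase in part of the gonad, yet crosses indicate weakened signalling. Possibly the lost protein relays the signal as well as damping it. In general, evidence that a process is primed leaves open whether it gets completed.

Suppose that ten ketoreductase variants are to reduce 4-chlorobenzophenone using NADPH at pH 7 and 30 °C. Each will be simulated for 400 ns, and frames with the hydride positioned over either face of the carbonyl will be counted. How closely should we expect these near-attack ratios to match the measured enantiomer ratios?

This plan also measures readiness, which can look excellent when a subsequent step is obstructed.

| Role | Worm | Enzyme |
|---|---|---|
| Early sign | Activated kinase | Hydride in position |
| Remaining step | Relaying the signal | Crossing the barrier |
| Outcome | Egg cell size | Enantiomer formed |

The carbonyl carbon carries two aryl rings, whose crowding and conjugation change as hydride arrives. A frequently visited pose may therefore react poorly, and an apparent winner could make the wrong alcohol. The analogy cannot say which enantiomer would be overrated.

In epoxide hydrolases, aryl groups on the reacting atoms can reduce counting to chance accuracy despite long simulations, probably because the deciding interactions belong to the transition state. Suspect poor agreement here too, and settle it using known variants of opposite preference. Until counting passes that test, compare transition states for both faces in DFT clusters of roughly 300–350 atoms, validated on the same controls. Estimate enantiomeric excess as tanh(ΔΔE/2RT), where ΔΔE is the unwanted transition state's energy minus the wanted one's, and trust its sign more than its size.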